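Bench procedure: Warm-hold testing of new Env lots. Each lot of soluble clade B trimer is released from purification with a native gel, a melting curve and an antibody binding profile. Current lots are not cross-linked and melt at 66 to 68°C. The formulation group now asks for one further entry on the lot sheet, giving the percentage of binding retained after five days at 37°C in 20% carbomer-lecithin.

An estimate from melting temperature would promise substantial retention where probably nothing is detectable.

1. Measure at 0, 2, 6, 12, 24, 48, 72 and 120 hours, because this adjuvant can eliminate binding within three days.
2. Divide apex and CD4-binding-site responses by their own untreated starting values and multiply by 100. They fall together, so neither can normalize the other.
3. Include a saponin comparison, where about half should survive a week, and native gels, because these expectations rest on few trimers.
4. Enter background readings as "undetectable" to avoid implying residual trimer.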